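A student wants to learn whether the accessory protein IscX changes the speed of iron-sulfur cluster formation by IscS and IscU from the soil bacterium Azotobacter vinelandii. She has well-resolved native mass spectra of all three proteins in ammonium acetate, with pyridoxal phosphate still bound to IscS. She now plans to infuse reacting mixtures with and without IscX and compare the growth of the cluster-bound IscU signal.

**1. Do her spectra show that she is ready to measure rates?**

No. They show intact proteins, which need not be fully active. Acetate inhibits IscS-driven assembly, and an already sluggish sulfur supply could conceal an effect of IscX. Adding more IscS would encourage +32 Da sulfur adducts that obscure the product.

**2. What should she run instead?**

She should use deoxygenated 200 mM ammonium formate, pH 8.0, containing 10 µM zinc-depleted IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. Adding 0.2 µM IscS starts assembly.

**3. What must she check before interpreting the MS curves?**

Formate is partly inhibitory too, and the extent for her proteins needs measuring. She should record anaerobic assembly at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. After normalizing as A/(IscU concentration × path length), she takes the ratio of initial slopes. If IscX acts similarly in both buffers and the MS curves follow the optical ones, she can report its relative effect in formate.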